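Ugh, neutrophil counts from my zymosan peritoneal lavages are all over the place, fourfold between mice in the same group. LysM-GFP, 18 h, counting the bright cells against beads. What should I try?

My best bet is variable injection or lavage recovery. Compare neutrophil percentages with totals in your existing data: steady percentages with scattered totals suggest recovery or counting, while mice low on both suggest dosing or gating.

1. Zymosan settles fast, and injections can end up in gut or under the skin. Sonicate the stock, vortex before loading each syringe, and have one person inject into the lower right quadrant.
2. Recovery varies easily. Inject 5 mL of cold PBS with 2 mM EDTA, massage for 30 seconds and record the volume recovered. Calculate totals from cells per mL times the volume injected, and flag bloody samples.
3. Clumps and settling beads distort counts. Use an unwashed, filtered aliquot, reverse pipette freshly vortexed beads, and collect at least 1,000 bead events.
4. The bright gate may include monocytes and macrophages, which also express GFP, and monocytes are plentiful by 18 hours. Neutrophils are brighter at rest, but reporter levels can shift with activation and maturity, so that gap may not hold after zymosan. Add CD11b, Ly6G, Ly6C, F4/80 and a viability dye. Among live CD11b-positive cells, overlay GFP for Ly6G-positive neutrophils and Ly6G-negative, Ly6C-high monocytes. If they overlap, count by Ly6G.

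Count one lavage in triplicate next time. Agreement within about 15% shows the counting is repeatable, though it won't reveal a wrong gate.

If the spread persists, try 4 to 6 hours, since by 18 hours mice may be resolving at different rates, particularly at low doses. Match age, sex and zygosity too, because homozygous knock-ins are brighter and lack lysozyme M. Twofold variation can remain even with good technique.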